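Read the mutant hastily, and you get the regulation backwards. In one bacterial kinase, swapping tail tyrosines for phenylalanine cuts polysaccharide production, suggesting that phosphorylation promotes it. Yet inactivating the kinase raises production. The swap probably breaks a contact between subunits that needs the tyrosine's hydroxyl, just as phosphorylation does.

What travels beyond bacteria is this: the residue you remove may have had a job of its own before any phosphate arrived. Now try a case.

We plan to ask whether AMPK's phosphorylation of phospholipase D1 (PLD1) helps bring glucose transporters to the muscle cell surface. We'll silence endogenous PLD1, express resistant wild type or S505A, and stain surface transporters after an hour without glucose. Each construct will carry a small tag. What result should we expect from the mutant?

Notice that we're treating a replaced residue as though it were the original, minus its phosphate. Whenever the original does other work, that work can vanish too, and phosphorylation gets the credit. Our serine stands where the tyrosine stood, and the other work is supporting resting lipase activity. So expect the mutant to fail at whatever part of transporter movement needs active PLD1, whether or not the phosphate matters. Here the error is exaggeration, and we have no grounds to invoke the bacterial subunit contact.

I can say this because S505A is reported to have no basal activity. The evidence is slim, and nobody knows why. S505Q keeps that activity and cannot be phosphorylated at the site, so use it instead. Check that it matches wild type in fed cells, at equal expression and with the empty-vector background subtracted. For any new site, make alanine and glutamine together, and keep whichever works normally at rest.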